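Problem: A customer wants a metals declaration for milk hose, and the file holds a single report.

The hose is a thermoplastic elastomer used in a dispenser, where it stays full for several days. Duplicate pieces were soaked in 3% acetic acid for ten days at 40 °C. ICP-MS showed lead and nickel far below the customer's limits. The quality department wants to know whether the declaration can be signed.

The usual response is to sign, treating acid as the worst case for metals. With elastomers, that assumption is unreliable. The dairy simulant, 50% ethanol, can release far more nickel or lead, in the case of lead sometimes over a hundred times more. Even a wide pass can become a failure.

Mark dairy use as untested, and immerse separate replicate pieces in 3% acetic acid and 50% ethanol at 2 mL per cm², including cut edges. Hold them at 40 °C for the full ten days, since lead may be unquantifiable after one. Carry blanks for both liquids.

Spike the extracts with ruthenium and dilute tenfold with 3.5% nitric acid. Remove ethanol by sonicating at 70 °C for 90 minutes, restore the volume, and measure by ICP-MS with internal standard correction.

Judge each element by its higher result. Acid still matters because it usually extracts more zinc and aluminium, and sometimes more lead. How closely ethanol represents milk is unsettled, so confirm a costly failure in milk itself.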